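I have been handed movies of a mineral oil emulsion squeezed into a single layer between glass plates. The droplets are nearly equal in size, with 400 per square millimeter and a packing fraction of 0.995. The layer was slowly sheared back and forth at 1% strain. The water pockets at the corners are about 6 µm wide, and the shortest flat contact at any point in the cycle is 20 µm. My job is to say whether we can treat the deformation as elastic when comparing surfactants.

Even the shortest contact stays more than three junction widths long throughout the cycle. That matters because of how neighbor exchanges begin. In a dense, confined emulsion, a contact that has shrunk to about one junction width can collapse abruptly, before the junctions at its ends touch. If our contacts came near that length, the classical touching rule could promise elastic behavior where droplets actually rearrange, and I would need to calibrate the threshold from images.

Ours never come near it, so the ordinary check will do. The classical separation between junction centers at an exchange is ℓ = 2.0√((1−φ)/ρ), where φ is packing fraction and ρ is droplets per area. That gives about 7 µm. Our closest junction centers are roughly 27 µm apart, and even doubling the threshold leaves plenty of room.

I will treat the deformation as elastic. As usual, I will confirm that droplets keep their neighbors and recover their shapes after each cycle, then plot elongation against strain. There is no collapse threshold to calibrate in these runs.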